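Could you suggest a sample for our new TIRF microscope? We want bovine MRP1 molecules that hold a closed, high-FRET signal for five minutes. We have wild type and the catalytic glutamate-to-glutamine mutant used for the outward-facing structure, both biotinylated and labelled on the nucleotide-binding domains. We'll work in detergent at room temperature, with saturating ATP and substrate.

The tempting choice disables the usual way of ending a state and assumes that there is no other. Often a second process delivers the same ending unnoticed. In bacteria engineered to insert phosphoserine at a stop codon, full-length protein seems to prove insertion. Yet strains lacking the termination factor keep making it when insertion fails, by using an ordinary amino acid.

Similarly, opening seems to require hydrolysis, yet your mutant can simply back out of closure. If you trusted it to stay shut, you might score its FRET drops as bleaching and make a 100-second dye lifetime look about four times shorter.

This mutation buys MRP1 no extra time, although it traps TmrAB well. Like wild type, the mutant reopens after roughly 30 seconds. Active molecules are closed about 80% of the time, which explains the structure, but almost none will last five minutes.

Treat the mutant as one candidate and wild type plus 1 mM orthovanadate as another, with plain wild type as the baseline. Keep 5 mM Mg-ATP and substrate present throughout. Vanadate doesn't close every transporter, so measure occupancy as well as dwell time, reducing illumination until the dyes outlive five minutes. Count only irreversible signal loss as bleaching, and subtract its rate from the rate at which closed dwells end. For even half your molecules to last, you need a corrected lifetime above about 430 seconds.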